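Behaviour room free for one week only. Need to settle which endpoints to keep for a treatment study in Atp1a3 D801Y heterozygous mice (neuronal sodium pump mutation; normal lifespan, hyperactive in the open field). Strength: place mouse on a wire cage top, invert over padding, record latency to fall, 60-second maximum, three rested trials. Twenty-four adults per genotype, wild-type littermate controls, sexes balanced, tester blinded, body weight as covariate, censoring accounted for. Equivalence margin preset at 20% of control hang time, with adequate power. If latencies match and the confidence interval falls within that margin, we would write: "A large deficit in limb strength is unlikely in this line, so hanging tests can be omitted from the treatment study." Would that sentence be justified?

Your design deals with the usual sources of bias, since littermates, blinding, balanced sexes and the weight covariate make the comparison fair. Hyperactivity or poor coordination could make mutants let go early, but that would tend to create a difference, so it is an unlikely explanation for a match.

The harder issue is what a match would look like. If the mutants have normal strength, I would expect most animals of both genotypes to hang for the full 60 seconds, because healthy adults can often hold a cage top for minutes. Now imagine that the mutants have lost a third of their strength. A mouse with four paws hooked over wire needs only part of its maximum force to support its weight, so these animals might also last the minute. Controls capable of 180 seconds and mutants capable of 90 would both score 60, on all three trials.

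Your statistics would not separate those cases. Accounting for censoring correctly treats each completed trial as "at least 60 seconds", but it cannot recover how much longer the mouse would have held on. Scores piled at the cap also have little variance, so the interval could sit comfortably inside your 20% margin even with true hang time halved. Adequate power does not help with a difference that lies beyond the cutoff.

Even without a cap, though, you would need to know whether both genotypes earn their time in the same way. A cage top offers many holds and requires no movement. A weak mouse could settle into an economical position while a healthy one spends its strength climbing, and the stopwatch might never separate them.

Your design cannot tell us whether these mutants do that. The answer comes from a small amount of experimental evidence: impaired mice tend to move less, sometimes hooking their hind paws and wrapping their tails around the bars, even when hyperactive on the ground. They can match controls on the grid yet fail badly on a single rod, where they must lift their hindquarters and travel.

So the sentence would not be justified. Use your week to film the cage-top trials, scoring movement, hooking and tail wrapping, and to test the same mice on a 3 mm rod fixed between posts above padding. Give three trials of up to 60 seconds, recording falls and hind paw lifting, and count reaching a post as success. The rod also demands coordination, so it does not isolate muscle force, but keep it as an endpoint if it separates the genotypes. From matching cage-top times alone, report that strength remains unresolved.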